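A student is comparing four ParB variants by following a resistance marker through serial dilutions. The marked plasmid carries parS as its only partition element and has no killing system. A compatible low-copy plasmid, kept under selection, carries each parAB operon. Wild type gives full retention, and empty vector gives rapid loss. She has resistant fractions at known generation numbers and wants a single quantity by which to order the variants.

Let L be the probability that a daughter of a plasmid-bearing cell receives no copy. If cells grow equally well with and without the plasmid, and never regain it, each generation multiplies the bearing fraction F by 1 − L. After n generations, Fₙ = F₀(1 − L)ⁿ, which rearranges to

L = 1 − (Fₙ/F₀)^(1/n).

Ordering proteins by L also requires that L respond when a protein weakens. That response can be nearly flat if the genes lie beside their centromere, in which case they should also be tested from a separate plasmid. Here they are already on a separate plasmid, and the controls span a wide range, so the ordinary calculation applies.

She should compute L for each culture, using early samples for rapidly lost plasmids, and order the variants by L(variant)/L(wild type). Empty vector marks the ceiling, near which variants cannot be separated. Provided that protein levels and copy numbers are similar, the order reflects partition performance under these conditions, although the rates are not those of the natural plasmid.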